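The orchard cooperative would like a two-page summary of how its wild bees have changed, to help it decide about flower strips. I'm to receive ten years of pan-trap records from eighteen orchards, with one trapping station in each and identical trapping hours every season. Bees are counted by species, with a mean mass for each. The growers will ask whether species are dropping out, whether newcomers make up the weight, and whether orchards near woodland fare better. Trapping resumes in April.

First I must split every orchard's yearly catch into random halves, because comparing them shows how much turnover appears when no time has passed. Shuffling bees between years with fixed totals would carry real decline into the baseline, and subtracting it would understate the loss.

I'll pool dates within each year, draw k from a Poisson distribution with mean N/2 for a catch of N bees, and assign k bees without replacement to A and the rest to B. An empty half means a redraw.

A against B is lag zero. Species only in A give the loss, counted as negative biomass, species only in B give the gain, and the remainder goes to shared species. Loss and gain each divide into a richness term, the number of species involved times their community's mean biomass per species, and a leftover identity term.

Those same halves serve for comparing years, so everything is in biomass per half-sample. I'll start from each of the first five years and keep lags with at least two year pairs.

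Each component becomes sign(x)√|x| and is regressed on lag, zero included, interacting with distance to woodland. Orchard, starting year and comparison year are random effects. I'll fit 1,000 random subsets, each using an orchard-year only once, and take the median and the 2.5th and 97.5th percentiles.

Then I'll refit without lag zero and plot the baseline and sample coverage by calendar year, as both can sink when catches shrink.

Halves aren't established as a substitute for replicate traps, so from April I'll run two stations in several orchards, pool each pair and split it repeatedly. If the real pairs' losses and gains lie within the splits' range, I'll keep halves. If they are consistently larger, I'll use true replicates. Any summary sent before then will include only trends that survive dropping lag zero.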